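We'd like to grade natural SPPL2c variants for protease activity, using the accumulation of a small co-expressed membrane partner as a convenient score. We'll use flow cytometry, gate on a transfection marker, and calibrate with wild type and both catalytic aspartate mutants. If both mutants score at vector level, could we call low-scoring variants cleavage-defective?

Your calibration treats each alteration as removing a single capacity, but damage to shared machinery can remove several. Network modellers risk the same inference when they scramble learned connections: performance crashes, probably because activity also becomes unstable, and learned wiring receives too much credit.

Your equivalent of that instability is lost binding. You might label a poorly binding variant inactive, and pass an inactive one that binds well.

Both SPPL2c aspartates can be needed to protect a bound, uncleaved partner, so those controls can't show that your score measures proteolysis. Add a normally expressed and localised PAL-motif mutant, which keeps both aspartates, and confirm that it cannot cut a known substrate. Compare binding by co-immunoprecipitation. If that mutant still scores high, grade your variants by substrate cleavage instead.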